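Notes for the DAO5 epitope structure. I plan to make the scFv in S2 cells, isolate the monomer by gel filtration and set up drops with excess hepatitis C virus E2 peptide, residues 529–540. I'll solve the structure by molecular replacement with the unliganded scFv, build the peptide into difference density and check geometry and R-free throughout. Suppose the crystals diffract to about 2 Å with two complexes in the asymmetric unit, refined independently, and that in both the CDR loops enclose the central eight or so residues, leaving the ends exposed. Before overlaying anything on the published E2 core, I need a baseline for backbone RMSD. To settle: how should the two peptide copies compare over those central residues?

Let's follow one peptide through the drop. Free in solution, it flickers among many shapes. Then it meets an scFv, and the CDR loops close around its middle, fixing side chains in pockets and backbone groups through hydrogen bonds. It may leave and be replaced during the days of crystal growth, but with peptide in excess the site stays largely occupied, and each arrival meets the same surface. Its ends remain free to move.

Now our complex joins the lattice, where the two copies have different neighbours. Could those neighbours bend the peptide? To change the central backbone, they would have to reach residues enclosed by the antibody, or distort the CDRs enough to overcome the interactions that hold them. Ordinary packing contacts are much more likely to settle an exposed end or turn a surface side chain. We might therefore see ends that differ by an ångström or more, or vanish from the density, with little effect on the middle. Cooling may favour slightly different local conformers, but it is similarly unlikely to refold an enclosed segment.

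Could we have imposed agreement ourselves? Our search model contains no peptide, we build into difference density, and we refine the copies independently. At about 2 Å, the backbone path should be well defined, with coordinate uncertainty of roughly 0.2 Å. Agreement would therefore be meaningful, and seeing it in two packing environments would itself argue against lattice distortion.

We should expect essentially the same conformation in both copies, with a backbone RMSD of roughly 0.2 to 0.5 Å over the central eight residues. We superpose N, Cα, C and O for that stretch, exclude the loose ends, and use the same atoms for the E2 core comparison. That gives us a practical baseline for coordinate error plus packing variation, against which a difference well above 1 Å, with changed backbone torsions, would indicate a different conformation.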